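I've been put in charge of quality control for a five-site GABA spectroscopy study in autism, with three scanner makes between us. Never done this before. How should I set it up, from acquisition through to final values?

Build it around one written protocol, one analysis pipeline and central review of every scan within a few days. Have each site recruit both autistic participants and controls, interleaved in time, because no correction can rescue a group difference confounded with site.

Vendors' stock MEGA-PRESS sequences differ, so use a harmonised version if all sites can obtain it. The Big GABA protocol is a good template. At 3 T, I'd measure GABA+ with TE 68 ms, TR 2 s, editing at 1.9 and 7.46 ppm, 320 transients and a 27 ml voxel, plus a water reference and a T1 image. Supply pictures of voxel placement, scan before diffusion or fMRI to limit drift, and export individual transients (Siemens TWIX, GE P-files, Philips SDAT/SPAR saved unaveraged).

Before recruitment, have each site send a phantom scan and about five volunteers scanned twice through the whole pipeline, aiming for a CV around 10 to 15%. Send two or three people to all sites if affordable. Repeat phantoms monthly and after upgrades. Motion is your likeliest source of a false group difference, so offer mock scanner practice, padding and a film, and log medication.

Process everything with a frozen version of Osprey or Gannet. In Osprey, include a 3.0 ppm macromolecule component, report its sum with GABA and keep the baseline stiff. Before freezing the settings, plot each vendor's mean data and fitted components. Check that GABA+ doesn't spread over the neighbouring 3.2 ppm feature and the baseline doesn't rise beneath 3.0 ppm, since either can bias values while leaving a small residual.

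Fix the rules beforehand and review blind to diagnosis. Reasonable starting flags are NAA linewidth above 10 Hz, Gannet fit error above 12% and drift above 10 Hz, adjusted for region after piloting. Inspect every spectrum for lipid and subtraction artefacts, check voxel overlays, and script a header check to catch silent protocol changes. Plot these metrics by site monthly.

Prespecify tissue-corrected, water-referenced GABA+ as primary, with GABA+/Cr as a check. Expect site offsets, especially with water referencing, and model site, age and sex. Report quality and exclusions by group using the MRSinMRS checklist, and confirm that the result survives leaving out each site in turn.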